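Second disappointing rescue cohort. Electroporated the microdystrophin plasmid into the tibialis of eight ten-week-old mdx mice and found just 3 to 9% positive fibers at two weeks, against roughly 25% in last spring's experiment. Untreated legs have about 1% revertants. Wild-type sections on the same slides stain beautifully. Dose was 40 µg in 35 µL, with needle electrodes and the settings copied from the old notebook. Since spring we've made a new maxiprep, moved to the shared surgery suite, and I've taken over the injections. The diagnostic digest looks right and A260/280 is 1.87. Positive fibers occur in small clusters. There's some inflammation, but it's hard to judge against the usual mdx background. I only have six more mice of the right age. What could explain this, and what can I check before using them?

My best bet is poorer delivery after the handover. The wild-type staining argues against an antibody failure, and small clusters above revertant background suggest a working plasmid reaching too little muscle. I'd check these in order:

1. The injection may be missing or leaking. The tibialis barely holds 35 µL, and it is easy to go through it. Practice with dye in cadavers, ideally with the previous operator watching. Enter near the distal tendon with a 30G needle, advance along the belly, and inject over 30 seconds while withdrawing slowly.
2. A step may be missing from the notebook. Ask specifically about hyaluronidase, which could explain a gap this large. A usual pretreatment is about 10 to 12 units in 25 to 30 µL, two hours beforehand. Confirm the vehicle and delay before pulsing too. If you use sucrose with constant current, pulse immediately after injecting, because the field boost from its low conductivity fades within minutes.
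3. The pulses may differ in the new suite. Check the instrument, electrode gap and delivered output, since the same voltage across a wider gap gives a weaker field. Typical settings for DNA in saline are eight 20 ms pulses at 175 to 200 V/cm and 1 to 2 Hz.
4. The maxiprep may be poorer than it looks. Your checks don't exclude endotoxin, nicking or RNA inflating the concentration. Quantify by fluorescence, run it uncut, test endotoxin, and get whole-plasmid sequencing. Remake it endotoxin-free if doubtful.

Also restain a spring block alongside the new ones and count both blind, because microdystrophin can stain more weakly than wild-type dystrophin.

The quickest way to separate delivery from prep is a trusted reporter plasmid in three or four wild-type mice, with you and the previous operator treating opposite legs, read at seven days. If only yours are poor, it's technique. If both are poor, suspect the equipment or a missing step. If both are good, suspect the prep.

Once that works, treat two mdx mice, comparing spring and new plasmid in opposite legs if possible, before committing the last four.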